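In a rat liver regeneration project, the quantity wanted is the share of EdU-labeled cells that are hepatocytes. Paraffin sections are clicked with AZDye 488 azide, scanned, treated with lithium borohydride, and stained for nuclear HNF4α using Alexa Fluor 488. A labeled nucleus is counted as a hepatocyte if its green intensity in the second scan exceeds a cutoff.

At matched settings, background-subtracted intensity in the second scan equals M + rE, where M is marker signal, E is the original EdU signal, and r is the fraction surviving bleaching. Scoring assumes r is near zero, as for antibody-bound Alexa Fluor 488. Clicked AZDye 488 survives repeated treatments, so rE alone can exceed the cutoff. Therefore, make E zero: use another channel, or image HNF4α, bleach, confirm darkness, and then click, which still works. Evidence is qualitative and from mice, so check r by rescanning bleached rat sections before restaining.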